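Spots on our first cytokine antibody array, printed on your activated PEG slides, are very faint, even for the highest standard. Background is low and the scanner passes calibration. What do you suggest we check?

The likeliest cause is poor attachment of the capture antibodies, so check the printing buffer first. Assuming these are NHS-activated slides, Tris, glycine, BSA or gelatin in the antibody stocks will compete for the surface, and glycerol also interferes. Use carrier-free antibodies at about 0.5 to 1 mg/mL in phosphate at pH 8 to 8.5. Print at around 50% humidity, then leave the slides in a humid chamber for several hours or overnight before blocking.

Next, consider moisture exposure before printing, which destroys the reactive groups. Use a fresh pack, warm it to room temperature before opening, and print promptly.

The other possibility is weak detection. Confirm that the antibodies are matched pairs, reconstitute fresh standards, and check that the dye matches the scanner channel. About 1 µg/mL is a reasonable starting point for both detection antibody and fluorescent streptavidin.

One test slide can separate these causes. Print your capture antibodies alongside a biotinylated IgG in clean buffer, then probe one array with labelled anti-species IgG and another with your streptavidin. If only the control prints well, suspect the antibody stocks. If the capture spots are bright, look at the standards and detection reagents. If everything remains faint on a fresh slide, please send us the lot number and scan.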